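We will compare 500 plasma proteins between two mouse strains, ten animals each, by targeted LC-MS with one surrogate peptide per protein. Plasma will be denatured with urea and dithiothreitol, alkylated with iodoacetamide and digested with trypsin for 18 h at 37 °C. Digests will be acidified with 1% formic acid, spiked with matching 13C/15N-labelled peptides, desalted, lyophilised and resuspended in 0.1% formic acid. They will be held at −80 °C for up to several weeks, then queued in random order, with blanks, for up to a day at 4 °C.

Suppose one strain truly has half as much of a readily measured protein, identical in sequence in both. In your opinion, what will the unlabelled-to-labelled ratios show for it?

The unlabelled-to-labelled ratios in the low strain should average about half those in the other strain, a log2 difference of about −1, with ordinary scatter between animals.

The protein has the same sequence in both strains, so it yields the same surrogate peptide and should digest with similar efficiency. Incomplete digestion could lower the absolute concentration estimates, but a shared shortfall cancels in the comparison. With equal plasma volumes and the same amount of standard, the ratio follows the protein's abundance.

Could peptide loss during weeks in the freezer, thawing or a day in the autosampler distort this? It would have to affect the natural and labelled forms differently. They are chemically equivalent and share a tube from before desalting, so adsorption, oxidation or degradation removes the same fraction of each. They also co-elute and experience the same ion suppression. Losses would matter if they drove the signal close to the quantification limit, but that is unlikely for a readily measured peptide kept cold in dilute acid. Random run order also prevents waiting time from lining up with strain.

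As a rough guide, if variation between animals is around 20%, ten mice per group would put the estimated strain ratio between about 0.4 and 0.6. That would normally remain significant after correction for 500 proteins. The workflow is sound for this purpose and should recover the twofold difference.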